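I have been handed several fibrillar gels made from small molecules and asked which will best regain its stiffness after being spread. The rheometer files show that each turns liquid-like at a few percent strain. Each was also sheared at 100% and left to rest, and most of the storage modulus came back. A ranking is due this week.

A quick ranking could call a gel self-healing when spreading would ruin it. G″ exceeding G′ shows flow, but much of the network probably survives 100% strain and reconnects. Spreading goes far further, and recovery can then fall from nearly complete to almost nothing.

I'll step from 100% to 700% in hundreds, shearing for 3 minutes and probing at a linear strain for 30 each time, always dividing recovered G′ by the original. Not every gel need fail, so I'll check fresh samples at both extremes with identical timings, weighting the severe result most.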